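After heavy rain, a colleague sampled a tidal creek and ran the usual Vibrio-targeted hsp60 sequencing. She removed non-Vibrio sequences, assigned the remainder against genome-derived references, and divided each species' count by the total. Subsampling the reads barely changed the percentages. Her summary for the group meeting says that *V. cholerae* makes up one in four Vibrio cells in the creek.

The summary should say "one in four reads, and probably a smaller fraction of cells." Both *V. cholerae* and *V. vulnificus* tend to be overcounted by this assay, by a factor of about two at this read share. Their two chromosomes each carry hsp60, which may add to differences in primer binding. Stability under subsampling offers no reassurance, since every subset inherits the same distortion.

She should not just halve the number, because the creek's other vibrios have biases of their own. After checking that both gene copies are in her reference and summed by species, she should run evenly and unevenly mixed counted cells through her full procedure, extraction included. The even mixture gives each species an efficiency, e = read share / cell share. Her creek read shares r then become p_i = (r_i/e_i) / Σ(r_j/e_j), with a range of efficiencies tried for any species left out.

How well this recovers the uneven mixtures will indicate her uncertainty. That matters because the overcount is not established across primers, strains or field communities, and hers could differ even in direction.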